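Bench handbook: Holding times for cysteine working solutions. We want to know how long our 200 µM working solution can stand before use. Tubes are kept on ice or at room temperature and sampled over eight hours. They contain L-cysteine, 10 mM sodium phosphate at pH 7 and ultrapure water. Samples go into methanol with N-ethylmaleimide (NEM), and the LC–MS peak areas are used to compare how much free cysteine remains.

These peak areas arise because NEM converts cysteine's thiol into a stable derivative, while cysteine already oxidised to cystine goes uncapped. The signal overstates free cysteine when pyruvate or another carbonyl holds some in a reversible adduct, because capping releases that reserve. These tubes hold only cysteine, phosphate and water, so no such reserve exists. Read Cys–NEM directly as free cysteine.

1. Prepare fresh 80% methanol containing 0.5 mM NEM and 2 mM ammonium formate, pH 7. NEM slowly hydrolyses, so old solvent may cap incompletely.
2. Dissolve the cysteine just before starting and fill three tubes per temperature. Keep volumes and headspace alike, because access to oxygen affects the rate of loss.
3. At 0, 1, 2, 4 and 8 hours, mix 50 µL from each tube into 450 µL of solvent. This provides roughly a twentyfold excess of NEM and protects the remaining thiol from further oxidation.
4. Allow the same reaction time for every sample, and confirm once that a longer wait gives no larger peak. Incomplete capping would resemble decay.
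5. Add an equal amount of previously capped, isotope-labelled cysteine to each vial to correct for variation in injection and ionisation.
6. Treat fresh cysteine calibrators spanning 0–200 µM identically, using the same buffer, so that you can confirm a linear response.
7. Run HILIC in random order and integrate Cys–NEM at m/z 247.0747 in positive mode. Randomising keeps instrument drift from mimicking a time trend.
8. Calculate percentage remaining as 100 × (analyte-to-standard ratio at that time) ÷ (ratio at time zero). This makes each tube its own reference.
9. Set the holding time at the last sampling point before any replicate drops below your acceptance limit, such as 95%. Repeat the check with each new buffer batch, since trace metals speed oxidation.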